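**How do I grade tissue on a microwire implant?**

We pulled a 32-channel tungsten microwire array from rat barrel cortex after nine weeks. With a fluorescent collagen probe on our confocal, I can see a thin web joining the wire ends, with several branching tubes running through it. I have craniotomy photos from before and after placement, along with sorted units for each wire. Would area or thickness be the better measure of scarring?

**Accepted answer**

Compare those tubes with the vessels in your pre-placement photo before measuring either. A collagen probe labels normal pia as well as scar, and withdrawing wires can bring pia away on their ends. Both area and thickness would then count normal membrane as fibrosis, even with the tubes erased.

Image the whole web before cleaning and trace its vessels looking toward the wire ends. Mark the wire positions on the earlier photo using the later one, mirror the trace, and overlay it. Shared paths and forks point to original pia. This is not well validated, particularly for microwires, so check that deliberately misaligned versions fit worse.

Now look up units on the wires within the match. Large spikes, including near week nine, support wires that entered cortex and picked up pia on withdrawal. Quiet channels cannot tell you whether penetration failed.

Leave pial tissue out of your grade, but assess any additional growth separately, since scar can coexist. Without traceable vessels, call it collagen-rich adherent tissue of undetermined origin and in vivo position.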